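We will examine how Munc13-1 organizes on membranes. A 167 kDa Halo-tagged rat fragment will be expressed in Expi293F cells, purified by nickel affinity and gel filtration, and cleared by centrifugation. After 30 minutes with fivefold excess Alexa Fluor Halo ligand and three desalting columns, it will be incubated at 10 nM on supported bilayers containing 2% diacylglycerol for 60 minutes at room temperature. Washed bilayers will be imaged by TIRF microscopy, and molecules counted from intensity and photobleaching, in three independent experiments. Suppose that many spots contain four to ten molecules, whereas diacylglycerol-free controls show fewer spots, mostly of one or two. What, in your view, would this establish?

Your interpretation depends on whether the bright spots formed on the membrane or arrived ready-made. The clearing spin comes before labelling and three desalting columns, and a large protein can aggregate during that handling. However, gel filtration gives you a clean starting population, the steps are mild, and the same material goes onto both bilayers. Aggregates would have to be common and also bind almost exclusively to diacylglycerol membranes. Multivalent binding could favour them somewhat, but sticky aggregates should also appear in your controls, where you mostly see ones and twos. I think this is an unlikely explanation.

The label could also contribute, through free ligand sticking to the bilayer or through tag interactions. HaloTag is monomeric and carries one dye, Alexa dyes are generally water-soluble, and three columns should leave very little of a fivefold excess. Neither is a good candidate for making diacylglycerol-dependent groups of four to ten. Incomplete labelling, bleaching before acquisition and losses during washing would mostly make you undercount.

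Diacylglycerol itself does more than bind the C1 domain, since it changes lipid packing and can become locally enriched, particularly in a bilayer on glass. Several proteins could then share one patch without touching. Simple chance overlap would require a crowded field and is unlikely if your spots are well separated, but a shared patch is realistic, because a TIRF spot is roughly 250 nm across, much larger than the protein. This limits the mechanism you can claim, while leaving the clustering itself intact.

I would take the result as good evidence that diacylglycerol promotes recruitment of this Munc13-1 fragment and its organization into wash-resistant clusters of roughly four to ten molecules on supported bilayers. It would not by itself establish a fixed oligomer, direct contacts between the proteins, or the same arrangement at synapses. Mutating a proposed protein interface while preserving membrane binding would test for direct assembly.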